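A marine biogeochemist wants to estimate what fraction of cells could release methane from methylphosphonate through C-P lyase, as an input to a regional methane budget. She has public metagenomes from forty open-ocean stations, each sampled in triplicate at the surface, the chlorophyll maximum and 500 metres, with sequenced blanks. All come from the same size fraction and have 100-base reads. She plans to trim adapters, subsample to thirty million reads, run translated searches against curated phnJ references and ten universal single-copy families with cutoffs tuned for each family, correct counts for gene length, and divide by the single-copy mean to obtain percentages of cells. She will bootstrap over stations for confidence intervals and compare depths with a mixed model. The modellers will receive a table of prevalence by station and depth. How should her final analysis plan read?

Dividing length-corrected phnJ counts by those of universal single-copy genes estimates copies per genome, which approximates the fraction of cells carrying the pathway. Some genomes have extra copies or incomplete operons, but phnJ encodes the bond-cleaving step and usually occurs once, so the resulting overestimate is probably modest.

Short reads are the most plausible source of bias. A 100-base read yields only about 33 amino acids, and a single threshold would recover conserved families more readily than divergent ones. Tuned cutoffs help with that, but fragments this short can also match proteins with other functions. What in her results would reveal that this had happened? Nothing would, since blanks detect contamination, and triplicates and bootstraps repeat the same assignment error. If carriers are rare, even a small background could rival the true count, and a background that changes with the community could create a depth trend.

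The pathway offers an internal test. C-P lyase needs several subunits, so their genes should give similar percentages and come from the same organisms. I cannot tell beforehand whether they will, but finding out costs only computing time.

She should keep her processing and statistics, but count phnI, phnJ and phnM separately, allowing for length and copy number. Before reporting, she should compare their abundances and best-hit lineages at each depth. The modellers should receive a pathway prevalence or trend only where all three agree. Elsewhere they should get every estimate, with the lower, taxonomically plausible values provisionally favoured.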